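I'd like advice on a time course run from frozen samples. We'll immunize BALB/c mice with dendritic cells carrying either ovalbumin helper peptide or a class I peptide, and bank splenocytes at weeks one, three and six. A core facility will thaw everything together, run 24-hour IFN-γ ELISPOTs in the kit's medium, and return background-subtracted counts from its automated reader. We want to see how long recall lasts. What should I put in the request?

Ask for every animal's raw no-peptide counts, and hold back a vial per mouse. With thawed cells as well as fresh, kit medium can give high background in some helper-peptide mice while class I mice stay clean. Automatic subtraction would conceal this and could distort your curve by removing true responders.

Have the core keep its medium if all backgrounds are low. Otherwise, request a split plate with affected and unaffected samples, each in kit medium and in serum-free RPMI plus 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Specify 400,000 cells per well, 24 hours, and 20 µg/mL matching peptide, with unstimulated, irrelevant-peptide and positive controls.

Should both media stay high, look into handling and activation in vivo. Should neither, question the freezing or the initial run. If recall disappears, examine viability and positive controls.

Where only RPMI removes the background and recall holds, describe that background as medium-dependent, and build the whole time course, for both groups, from RPMI wells.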